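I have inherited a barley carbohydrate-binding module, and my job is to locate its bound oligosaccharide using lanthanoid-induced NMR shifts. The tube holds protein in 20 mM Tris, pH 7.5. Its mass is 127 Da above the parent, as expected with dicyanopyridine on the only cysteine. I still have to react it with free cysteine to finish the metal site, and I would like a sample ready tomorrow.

My habit would be 10 mM cysteine overnight, as for other cyanopyridines, but without salt that will probably leave both nitriles unreacted. Even with salt, such dilute cysteine tends to stall after one addition. I need to raise both. I'll incubate 50 µM protein in 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. The salt stays until the mass has risen another 208 Da, since 104 would mean a half-built site.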